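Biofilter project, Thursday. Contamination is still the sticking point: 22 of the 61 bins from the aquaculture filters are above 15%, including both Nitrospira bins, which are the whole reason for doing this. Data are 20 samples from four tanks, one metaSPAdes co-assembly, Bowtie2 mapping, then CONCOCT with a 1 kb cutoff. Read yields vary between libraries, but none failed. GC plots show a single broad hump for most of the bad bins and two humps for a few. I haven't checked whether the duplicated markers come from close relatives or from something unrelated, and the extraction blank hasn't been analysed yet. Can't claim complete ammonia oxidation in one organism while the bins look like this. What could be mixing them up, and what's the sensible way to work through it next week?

I suspect CONCOCT is merging relatives, especially coexisting Nitrospira, with short contigs adding noise. Next week I'll take it in this order:

1. I'll check the duplicated markers' identity and taxonomy. Near-identical copies suggest strains, while unrelated ones suggest misbinning, likeliest in the two-humped bins.
2. I'll rebin at 2.5 kb with MetaBAT2 and SemiBin2, combine with DAS Tool, and refine both Nitrospira in anvi'o using per-sample coverage. Near-zero depths can distort CONCOCT's log profiles, so if the bad bins are mostly below 2x per library, I'll try merging similar shallow libraries. That doesn't always help, so I'll recheck contamination.
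3. If strains remain mixed, I'll reassemble the tank or sample where one dominates.
4. I'll screen the blank, though reagent contamination is unlikely to explain this.

For the comammox claim, I need amo, hao and nxr in one clean genome, supported by matching coverage and amoA phylogeny. If those links stay ambiguous, I'll get Nanopore reads.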